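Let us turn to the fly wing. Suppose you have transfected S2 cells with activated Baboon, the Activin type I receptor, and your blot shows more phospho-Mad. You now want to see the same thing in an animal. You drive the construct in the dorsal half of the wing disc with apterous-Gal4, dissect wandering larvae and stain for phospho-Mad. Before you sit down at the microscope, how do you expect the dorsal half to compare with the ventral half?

It may well be darker. Your unstimulated cells had little signal to lose, but the disc already makes phospho-Mad through Thickveins. So make two predictions and add them. How much will Baboon make directly? It will make little, because its preferred substrate, dSmad2, gets in the way. How much native signal will survive? Perhaps little, because excess Baboon probably takes Punt away from Thickveins. That mechanism is inferred, so test it by co-expressing Punt, alongside Punt alone. Recovery, even overshoot, supports titration, although Punt might also strengthen Baboon itself.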